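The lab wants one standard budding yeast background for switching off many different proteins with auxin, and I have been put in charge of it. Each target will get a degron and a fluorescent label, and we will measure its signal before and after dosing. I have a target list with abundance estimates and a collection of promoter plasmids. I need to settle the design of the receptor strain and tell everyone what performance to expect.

My instinct is to cover every target by making as much receptor as possible, but that could make the shared strain worse. TDH3 (GPD) does not outperform the moderate ADH1 promoter, and for some proteins it causes extra loss without auxin and less complete removal with it. Our default will therefore be integrated ADH1-driven OsTIR1(F74G), paired with mIAA7 tags facing the cytosol or nucleoplasm.

Everyone should run a two-hour time course at 0.5 µM adamantyl-auxin. With signal F(t), untagged background B and a tagged, receptor-free control N, they should report both 1 − (F(0) − B)/(N − B) for basal loss and (F(t) − B)/(F(0) − B) for what persists.

I will tell them that targets in the 80th to 90th abundance percentile can be roughly 90% cleared by 30 minutes and over 95% by 60. The very most abundant may lose half at best, and boosting receptor will not fix that.

Little is known about scarce targets, so I will also stock a weak RNR1 version. Anyone with poor depletion can compare the two and keep whichever leaves less protein with tolerable basal loss.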